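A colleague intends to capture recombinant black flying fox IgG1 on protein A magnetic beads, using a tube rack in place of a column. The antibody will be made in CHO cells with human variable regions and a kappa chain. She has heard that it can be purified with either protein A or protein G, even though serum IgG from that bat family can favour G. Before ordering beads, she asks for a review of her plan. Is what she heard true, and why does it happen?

Yes, both ligands purify this antibody, and protein A gives material that binds antigen at least as well. The likely reason both work is that its Fc retains most of the residues they touch in human IgG1. The serum bias is harder to assign: it could come from other subclasses, or from IgG1 favouring G while still holding adequately to A. Beads carry the same ligands as columns, so her plan is sound. She should order protein A beads and save the unbound liquid to check for leftover antibody.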